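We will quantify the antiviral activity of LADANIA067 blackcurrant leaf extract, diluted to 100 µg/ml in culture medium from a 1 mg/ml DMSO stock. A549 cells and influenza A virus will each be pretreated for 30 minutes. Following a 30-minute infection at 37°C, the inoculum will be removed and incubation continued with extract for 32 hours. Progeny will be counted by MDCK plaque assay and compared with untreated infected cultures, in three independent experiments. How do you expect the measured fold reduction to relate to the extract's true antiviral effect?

Let's work out what reaches the cells. Going from 1 mg/ml to 100 µg/ml is a tenfold dilution, so our treated cultures contain 10% DMSO, while the untreated cultures contain none. Yield assays normally use concentrated stocks that leave roughly 0.1–0.5% solvent, and they rely on both sets of cells being equally able to make virus.

That assumption fails here. A549 cells are commonly impaired by a few percent DMSO, and 10% for 32 hours should severely suppress metabolism and kill or detach many of them. Yield could fall by orders of magnitude with no active extract at all. The extract might also be toxic itself, but we cannot assess that beneath so much solvent damage.

We should therefore expect the measured fold reduction to greatly overstate the true antiviral effect, possibly leaving no countable plaques. Adding a 10% DMSO control would reveal the problem, but comparing two dying cultures would not give us a useful estimate.

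We need a stock of about 20–100 mg/ml, giving 0.5–0.1% DMSO, or an aqueous preparation if solubility allows. We should then match the vehicle at every step and check viability in uninfected cells over the same exposure.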